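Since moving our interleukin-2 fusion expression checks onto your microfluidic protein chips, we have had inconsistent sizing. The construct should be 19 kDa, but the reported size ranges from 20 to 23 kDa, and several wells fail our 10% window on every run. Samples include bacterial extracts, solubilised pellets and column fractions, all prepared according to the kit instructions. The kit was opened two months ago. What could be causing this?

The likeliest cause is differing sample buffers. Salt, urea, guanidine, imidazole and detergents can alter protein migration or marker alignment, even with the standard preparation.

To check, dilute one purified fraction into water and into each buffer, then run them together. If size follows buffer, dilute or desalt into one low-salt buffer, removing guanidine in particular because it precipitates SDS. Also inspect failing traces for misassigned lower markers or overloading, and reassign or dilute as needed.

Since every result is high, your fusion may also naturally run above 19 kDa. If clean, freshly reduced protein gives a steady value, centre your window there, confirming identity by intact mass.

If the ladder drifts too, try fresh reagents, clean the electrodes, and send us the run files and lot number if it persists.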